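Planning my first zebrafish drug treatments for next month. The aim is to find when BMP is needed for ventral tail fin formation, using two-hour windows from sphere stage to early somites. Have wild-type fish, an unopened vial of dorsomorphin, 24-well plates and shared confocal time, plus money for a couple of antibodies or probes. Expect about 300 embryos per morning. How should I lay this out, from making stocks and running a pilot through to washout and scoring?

Pilot the dose first, then run all windows on siblings. Dorsomorphin also inhibits VEGF receptors and AMPK, so budget for DMH1 to confirm your key window.

- Make a 5 mM stock in DMSO, warming to dissolve, and freeze aliquots in the dark. Check your vial, since the free base and salt differ in solubility.
- Pilot 0, 2.5, 5, 10 and 20 µM from sphere, both continuously and for two hours, with matched DMSO. Use 15 embryos in 1 ml per well. Choose the lowest pulse dose giving clear dorsalization with little death.
- At 28.5 °C, treat at 4 to 6, 6 to 8, 8 to 10 and 10 to 12 hours postfertilization, recording actual stages. Duplicate drug and vehicle wells take 240 embryos, leaving some for continuous treatment. Repeat on three mornings.
- Wash three times and move to a fresh plate. Mesh inserts make this much quicker.
- Score blind at 48 hours under a stereoscope for complete, partial or absent ventral fin. Record dorsalization class and deaths at 24 hours, before severe cases are lost.

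Buy a pSmad1/5 antibody and use the confocal on embryos fixed at the pulse's end and one and two hours after washout, because slow recovery makes your real window longer. If pulses do little, dechorionate and use agarose-coated wells.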